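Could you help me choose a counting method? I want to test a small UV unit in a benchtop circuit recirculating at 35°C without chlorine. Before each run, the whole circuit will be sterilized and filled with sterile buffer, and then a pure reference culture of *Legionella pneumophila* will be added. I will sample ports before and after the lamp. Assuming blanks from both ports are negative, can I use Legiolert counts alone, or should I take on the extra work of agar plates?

Legiolert alone will do. The worry with warm, low-chlorine recirculating plumbing is that false positives can swamp one port while another gives true positives, probably because other bacteria react with the substrate. In that setting, I would ask you to confirm positive wells from every port by qPCR. Your circuit contains a pure culture in sterile buffer, so with clean blanks there is nothing else to account for positive wells.

Here is the plan.

1. Draw the blanks from both ports before adding the culture on every run.
2. Collect paired samples across the lamp, and include a run with the lamp off to measure losses unrelated to UV.
3. Prepare enough dilutions in sterile diluent that each sample gives a tray with some negative wells.
4. Incubate and read the trays as the kit directs, then multiply each most probable number by its dilution factor.
5. Calculate the log reduction as log10(inlet concentration/outlet concentration).

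As long as the blanks stay clean, read the trays directly and report those reductions.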